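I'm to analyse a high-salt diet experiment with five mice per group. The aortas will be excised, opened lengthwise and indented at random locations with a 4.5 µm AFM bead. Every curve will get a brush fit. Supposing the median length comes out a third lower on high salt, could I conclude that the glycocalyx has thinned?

That median treats all my sites as one population, a count I would have chosen without testing it. A fit can't object to such a choice. It just distorts whatever it is allowed to estimate. I remember this from spatial memory research, where recalled dots drift toward parts of a picture. Specify too few attracting points and separate regions collapse together, in the wrong place.

My excised vessels will have two populations, coated and bare. The bare sites won't announce themselves with a zero, because the model turns their stiffening with depth into a short brush over a stiff cell. A lower median could therefore mean shorter glycocalyx, more bare surface, or both.

To tell these apart, I'll classify first. I'll put hundreds of curves into a two-component Gaussian mixture of log length and log deep modulus, then look for distinct clusters and contiguous patches. The long, soft, covered sites should have near-contact moduli of roughly 0.1–0.5 kPa. Each mouse gets a covered fraction and a length from covered sites only. If just the fraction falls, I'll report lost coverage. I'll write "thinning" only if the covered sites themselves get shorter.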